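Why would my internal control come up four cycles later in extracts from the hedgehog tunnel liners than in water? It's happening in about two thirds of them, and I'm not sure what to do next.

That looks like PCR inhibition, probably from faeces, urine, soil or any tracking ink on the liners. Uneven soiling would explain why a third escape. Four cycles is roughly a sixteenfold drop in apparent template, so don't trust negatives from the affected extracts yet.

Take a few of the worst and run them neat, at 1:5 and at 1:10, with the same amount of control in every reaction. If the delay shrinks with dilution, it's inhibition. On the same plate, try neat extract with BSA at 0.4 µg/µl, and adopt whichever brings the control within about a cycle of water. BSA is preferable if it works, because dilution can lose weak hedgehog positives.

If neither is enough, use an inhibitor-tolerant mix such as TaqMan Environmental Master Mix, or clean the extracts with a Zymo OneStep inhibitor removal column. For stubborn samples, extract spare liner with a soil kit.

If you add the control before extraction, poor recovery could also explain it. Spike it into finished extract from an unspiked piece of an affected liner, and a normal Cq points to extraction loss. If only strong hedgehog positives are delayed, suspect competition and run the control separately.

Next time, swab the footprints or cut small pieces clear of droppings, bait and ink, especially charcoal ink, which can bind DNA.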